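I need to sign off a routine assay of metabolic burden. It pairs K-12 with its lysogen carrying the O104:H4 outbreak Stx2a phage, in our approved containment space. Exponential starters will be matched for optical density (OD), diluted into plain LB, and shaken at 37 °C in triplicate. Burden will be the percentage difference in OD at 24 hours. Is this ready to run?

Unequal inocula would be most people's concern, but the starters are matched.

What bothers me is assigning the whole difference to one process when the added DNA can also kill. A normally silent lethal programme, switched on late, leaves few cells however well they grew. If this prophage does that, our formula will count burst cells as metabolic burden and greatly overstate it.

With this phage the risk is real. The lysogen can double as fast as its parent in LB, then decline early in stationary phase to around 10-30% of the parent's final OD, probably by inducing spontaneously. I wouldn't presume the same of every Stx2a phage, as uninduced 933W lysogens can yield no detectable phage.

I will sign after two additions. We need readings throughout the 24 hours, to expose any loss from the peak. We also need qPCR phage-to-chromosome ratios for starter and final whole cultures, in LB and any follow-up medium. Where OD falls and the ratio soars, I will record probable induction.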